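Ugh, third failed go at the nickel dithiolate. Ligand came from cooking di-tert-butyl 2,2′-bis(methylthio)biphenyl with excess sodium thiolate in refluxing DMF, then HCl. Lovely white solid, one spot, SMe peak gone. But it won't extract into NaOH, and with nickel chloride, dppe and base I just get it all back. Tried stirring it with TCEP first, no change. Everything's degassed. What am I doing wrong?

Your complexation is probably fine, but I think the white solid is the di-tert-butyldibenzothiophene. With thiolate in hot DMF, this skeleton can lose one sulfur and close, probably driven by forming the aromatic ring. The SMe signal disappears, leaving a neutral compound that won't extract into base, respond to TCEP or bind your nickel.

Get an APCI or GC-MS spectrum before another attempt. The nominal masses are 296 for the dibenzothiophene, 328 for the cyclic disulfide and 330 for the dithiol (add one if protonated). Look carefully for 328, as the disulfide can lose sulfur in the source. In your existing NMR, a 2H signal near 8 ppm or above would fit the dibenzothiophene's deshielded bay protons, ortho to the biaryl bond. The dithiol would instead show two D2O-exchangeable protons at roughly 3 to 4 ppm.

The disulfide is the runner-up, since aqueous TCEP can miss something this greasy, although I'd expect it to be yellow. Treat 5 mg with excess sodium borohydride in THF/ethanol under nitrogen, then add benzyl bromide. A benzylated product means you only need a better reduction, while unchanged material points to the dibenzothiophene.

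If it has cyclised, a cooler or shorter demethylation might keep both sulfurs, but test that on a small scale and follow it by mass. The surer fix is to change the route. I'd take the corresponding 2,2′-dibromobiphenyl, add about 2.2 equivalents of n-butyllithium in THF at −78 °C, and quench with dry sulfur. Reduce the resulting di- and polysulfides with lithium aluminium hydride, quench cautiously and work up with degassed acid. If yours is the 4,4′-di-tert-butyl isomer, the dibromide comes from brominating di-tert-butylbiphenyl. Alternatively, rebuild the ligand with 2-(trimethylsilyl)ethyl protection and release it with TBAF. Your present solid may be salvageable by opening it with lithium metal and adding sulfur, but try that on a small portion.

Once you can see SH signals, add the fresh dithiol and 2.2 equivalents of triethylamine to one equivalent of preformed NiCl2(dppe) in degassed dichloromethane at room temperature. Expect the orange colour to darken promptly. Store spare ligand as the disulfide and reduce it just before use, since the dithiol oxidises easily.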